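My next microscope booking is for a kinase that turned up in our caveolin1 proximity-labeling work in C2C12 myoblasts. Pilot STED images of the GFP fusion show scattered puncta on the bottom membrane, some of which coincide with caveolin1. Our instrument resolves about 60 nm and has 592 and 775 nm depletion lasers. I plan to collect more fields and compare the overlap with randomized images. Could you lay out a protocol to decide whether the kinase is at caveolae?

Image clathrin alongside the kinase and caveolin1 in the same cells, and ask whether individual caveolae far from clathrin still carry the kinase. The two structures often lie side by side, close enough for their signals to merge at 60 nm. A clathrin-bound kinase could thus outscore randomized images and a general membrane label, neither of which preserves that pairing. It could cover some 20% of caveolae, as could an authentic partner.

1. Place the cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA. Unroof them by squirting 2% paraformaldehyde through a 19-gauge needle, then postfix in 4%.
2. Stain with Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488. Use 775 nm depletion for the first two and 592 nm for the last.
3. Calibrate with parallel dishes in which cavin1, the positive standard, or dynamin2, the clathrin-associated standard, replaces the kinase.
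4. Find the fraction of caveolin1 spots with kinase above background within about 75 nm of the center. Assess clathrin structures as well, taking in their rims.
5. Work out that fraction separately for caveolae within and beyond about 110 nm of a clathrin edge, which is a 50 nm radius plus your resolution. This comparison matters most. It rests on reasoning and lacks validation, so repeat it across 100–150 nm.
6. Compare kinase and caveolin1 radial profiles from about 100 aligned caveolae. Check single spots too, as averaging can bury a small occupied population.
7. Conclude that the kinase is caveolar if it follows caveolae, including remote ones, at levels above chance and dynamin2.

Verify the result with an antibody to the native kinase, and take doubtful cases to correlative platinum replica electron microscopy. Fleeting or easily washed-off binding may escape this assay.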